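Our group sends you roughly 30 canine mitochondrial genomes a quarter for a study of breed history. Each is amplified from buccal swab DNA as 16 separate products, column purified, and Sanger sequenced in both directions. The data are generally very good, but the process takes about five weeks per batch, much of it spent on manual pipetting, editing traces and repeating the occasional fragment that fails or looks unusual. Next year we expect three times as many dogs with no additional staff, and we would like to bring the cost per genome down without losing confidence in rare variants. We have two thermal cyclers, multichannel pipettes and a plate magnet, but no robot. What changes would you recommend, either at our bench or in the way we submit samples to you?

I would switch to two overlapping long-range PCRs per dog and submit them for barcoded Illumina sequencing, one batch per quarter. For 90 dogs, that means 180 PCRs instead of 1,440 and almost no trace editing. It should cost considerably less per genome, though ask us for a quote that includes library preparation, the main expense.

Aim for products of about 9 kb, overlapping by at least 500 bp, with primers in conserved sites outside the control region. Use a long-range, high-fidelity polymerase such as PrimeSTAR GXL, with 10 to 50 ng of DNA in 25 µl for about 30 cycles. Check the products on a gel, clean them with 0.6 volumes of SPRI beads on your magnet, quantify by fluorescence and pool each dog's pair equally. Submit one well per dog, with a blank and a previously sequenced control on each plate.

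Swab DNA quality is the main risk, so dry swabs promptly and extract gently. For samples that fail, try four or five shorter products, keeping your present panel for the worst. Long products also make it less likely that you amplify nuclear copies of mtDNA, which may explain some of your unusual fragments.

For rare variants, aim for 500-fold depth or more, require support on both strands, trim primers and initially call heteroplasmy only above 5 to 10%. Mask the control region tandem repeat, and confirm novel variants that matter by Sanger from a fresh PCR. Before switching, pilot 12 or so dogs you have already sequenced, including some poor extracts.

Nanopore sequencing of the same products is a good alternative for small, quick batches, although homopolymers need more checking. If you prefer to stay with Sanger, replace the columns with plate-based ExoSAP or bead cleanup, use M13-tailed primers predispensed in plates, and assemble against a reference so that you review only flagged bases. That saves labour but leaves you paying for 32 reads per dog.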